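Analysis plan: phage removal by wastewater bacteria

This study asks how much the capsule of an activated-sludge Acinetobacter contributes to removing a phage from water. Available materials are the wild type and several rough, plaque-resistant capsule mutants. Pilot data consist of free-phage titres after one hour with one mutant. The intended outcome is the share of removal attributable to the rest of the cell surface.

No single mutant will define capsule-free removal, since rough cells retaining large polysaccharide may adsorb most phage while lookalikes adsorb little. For at least two density-matched mutants, we will calculate 100 × (1 − free titre / time-matched cell-free titre) at 10 and 60 minutes. Extracts from equal cell numbers will be compared on alcian blue-stained gels. Only mutants without detectable large polymer will inform the estimate. Removal that increases solely in the others will be reported as possibly polysaccharide-mediated. Because evidence from Klebsiella conflicts, these comparisons will also test whether the concern applies here.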